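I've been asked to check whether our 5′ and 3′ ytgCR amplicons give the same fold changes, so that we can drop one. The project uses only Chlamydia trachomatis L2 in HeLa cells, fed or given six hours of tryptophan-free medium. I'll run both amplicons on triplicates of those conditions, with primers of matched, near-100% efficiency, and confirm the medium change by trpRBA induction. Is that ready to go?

Unequal amplification is the obvious concern, but the primers are matched. I do notice that I'm using one mild stress, verified by a sensitive marker. A response with a higher threshold could stay silent and be declared nonexistent. Indeed, this medium can induce trpRBA about 100-fold without the loss of ytgCR 3′ signal that indolmycin or interferon-gamma produces, probably because the shortage is too shallow. So trpRBA couldn't back a claim that starvation never causes such polarity.

For that to mislead me, though, my conclusion would have to reach beyond the stress tested. The project uses exactly these two conditions. If the medium is too mild to pull the amplicons apart, then they really do agree in our samples.

I'll run it as written. If the fold changes match, I'll keep one amplicon and record that no polarity was detected after six hours of medium-only limitation.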